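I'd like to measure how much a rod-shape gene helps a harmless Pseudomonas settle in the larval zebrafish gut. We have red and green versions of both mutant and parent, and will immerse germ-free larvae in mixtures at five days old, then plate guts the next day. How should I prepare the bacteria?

The step you've left open is the growth period before the test, and cells keep traces of that period after they leave it. Diatoms raised with a little rich broth, for example, yield more colonies after DNA delivery than equal numbers raised without it, possibly through altered physiology.

For you, the relevant past is probably growth phase. Shape mutants can appear normal in stationary cultures, and in mice an overnight inoculum can conceal a large colonization defect. I only suspect this in fish, but it could make you discard a useful gene.

Prepare two mixtures, one with both strains stationary and one with both exponential, timed from their own growth curves. Examine each microscopically, and equalise viable doses and immersion times. Normalise recovered ratios to each mixture's plated ratio, and see both results before calling the gene unimportant.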